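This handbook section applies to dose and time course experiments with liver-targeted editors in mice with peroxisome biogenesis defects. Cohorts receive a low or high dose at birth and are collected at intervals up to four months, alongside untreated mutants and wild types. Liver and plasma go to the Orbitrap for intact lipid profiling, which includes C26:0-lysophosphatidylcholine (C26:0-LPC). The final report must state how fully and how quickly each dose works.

An intact lipid species has its own sources and turnover, so it need not track the total amount of its fatty acid.

1. Reserve liver from each mouse for hydrolyzed fatty acids and C27 bile acid intermediates, because these reveal recovery that C26:0-LPC can miss.
2. Record a separate prediction for each pool. With good correction, hepatic total C26:0 and C27 intermediates should approach normal, while C26:0-LPC should remain at roughly untreated levels in both liver and plasma.
3. Calculate rescue as (untreated − treated) / (untreated − wild type), with a confidence interval. Skip markers that do not separate age-matched controls, because their denominator is mostly noise.
4. Plot rescue against dose and age to tell slow responses from absent ones. Fatty acids may catch up as editing accumulates, but do not expect extra vector or weeks to lower the LPC.
5. Review editing, peroxisomal ABCD3 and histology before declaring failure, since their recovery alongside the responsive lipids supports successful correction.
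6. Recheck these expectations in new strains or older animals, because the supporting evidence is narrow.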